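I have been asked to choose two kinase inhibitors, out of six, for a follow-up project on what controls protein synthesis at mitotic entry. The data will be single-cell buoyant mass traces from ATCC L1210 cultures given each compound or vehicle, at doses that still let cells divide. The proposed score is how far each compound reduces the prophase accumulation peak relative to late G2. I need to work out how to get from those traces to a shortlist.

The usual move would be to pick whichever compounds flatten the peak most, but that could reward a drug that only stops cells swelling. Swelling contributes to the prophase rise in this stock, and EIPA removes the extra accumulation while protein synthesis carries on unchanged. Knowing that translation really is elevated in prophase does not rescue the score.

So I need a reference for what losing swelling alone looks like. I will weigh cells every minute with 10 µM EIPA, present from 1–4 hours before mitosis onward, confirming suppressed swelling by volume and checking that G2 growth holds. Entry will be timed by a marker unrelated to cell size. Then vehicle, EIPA and all six compounds will get 10-minute O-propargyl-puromycin pulses, with prophase signal normalised to G2. That also lets me confirm that EIPA spares translation.

My table will have separate columns for mass gain and translation. I will set aside compounds that only flatten the mass peak, and shortlist the two that most reduce the prophase translation increase.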